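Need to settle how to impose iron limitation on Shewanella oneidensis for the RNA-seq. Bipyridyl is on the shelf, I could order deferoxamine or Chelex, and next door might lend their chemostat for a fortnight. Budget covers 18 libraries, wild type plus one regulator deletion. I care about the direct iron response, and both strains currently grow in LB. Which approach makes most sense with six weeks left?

Use a short bipyridyl treatment in LB. It enters cells and binds ferrous iron within minutes, so you can catch the direct response before slow growth dominates, without changing medium.

I would spend the 18 libraries on two strains, three biological replicates and three samples: immediately before addition, then about 10 and 30 minutes afterwards.

- In week one, try 0, 100, 200 and 400 µM on both strains at 30 °C. Choose the lowest dose that strongly induces an iron uptake gene, such as the siderophore gene pubA, by RT-qPCR in the wild type without halting growth. Confirm that added ferrous sulfate reverses induction and that solvent alone does nothing.
- In week two, grow the replicates on separate days with both strains side by side, using one batch of LB. Treat at OD600 0.3 to 0.4 and harvest straight into RNAprotect or cold phenol and ethanol stop solution. Freeze duplicate pellets.
- By early week three, extract, treat with DNase, check integrity and submit for rRNA depletion and sequencing at about 10 million reads each. Book the slot now, since turnaround is your main risk.

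Keep flasks about one tenth full and shaking hard, because Shewanella responds quickly to falling oxygen, and that changes many of the same cytochrome genes.

Bipyridyl also binds other metals, so check key hits by qPCR in iron-rescued cultures. In the analysis, test the interaction between strain and time. Early, regulator-dependent genes with an upstream binding motif are your best candidates for direct targets. If the deletion is fur, expect uptake genes to be high already at time zero.

Deferoxamine is useful as a second chelator for confirmation, but it acts outside the cell and some bacteria can use it as an iron source. Chelex suits long-term limitation in defined medium, though it strips other metals that you must add back. The chemostat best controls growth rate, but a fortnight is too tight for replicated runs.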